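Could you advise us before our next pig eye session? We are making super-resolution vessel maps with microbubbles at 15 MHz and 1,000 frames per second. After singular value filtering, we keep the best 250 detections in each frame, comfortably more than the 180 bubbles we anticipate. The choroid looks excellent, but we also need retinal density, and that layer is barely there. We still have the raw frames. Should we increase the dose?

Start with the frames you have. Switch off the 250 limit, leave all other settings alone, and compare the retina with the vitreous. Branching vessels above that background mean the software lost them. Bright noise and clutter probably take slots from weak bubbles, so exceeding your anticipated count is no protection. Evidence for this is sparse, which makes your own rerun important.

The unrestricted image will include too many false points to trust its density. Build the measurement map this way:

1. Align frames using phase correlation.
2. Filter blocks of about 800 frames, cutting at the first inflection of the singular values.
3. For leftover tissue, high-pass near 50 Hz. Go lower if axial speeds under 2.5 mm/s matter.
4. Subtract the vitreous intensity's standard deviation from all intensities.
5. Process positive and negative temporal frequencies separately.
6. Localize with a Gaussian kernel, initially 3 × 3 pixels, leaving the limit off.
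7. Link by optimal assignment, requiring 10 consecutive frames.

The vitreous should end up almost clear. If the retina is still missing, investigate filtering, plane, sensitivity and perfusion.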